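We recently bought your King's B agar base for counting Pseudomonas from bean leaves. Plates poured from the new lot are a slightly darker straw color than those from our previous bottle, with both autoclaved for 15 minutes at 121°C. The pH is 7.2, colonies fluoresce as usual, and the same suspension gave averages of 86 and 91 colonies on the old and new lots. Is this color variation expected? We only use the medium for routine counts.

Yes, a slight difference in straw color between lots is normal, and you can go ahead and use the new bottle for your counts.

King's B contains a good deal of peptone, a biological ingredient whose color varies a little from batch to batch. The medium also darkens somewhat on heating, so a larger flask, a slower autoclave cooldown or a longer wait before pouring can change the shade even at the same settings. Thicker plates look darker too.

Your checks cover what matters. A pH of 7.2 is on target, and the usual fluorescence shows that the medium supports pigment production. Averages of 86 and 91 differ by only about 6%, well within ordinary plating variation, since chance alone moves a single plate count of that size by about nine colonies. There is no need to repeat the comparison or apply a correction when comparing new counts with earlier ones.

Keep preparing it as you do now, with the glycerol specified on the label and 15 minutes at 121°C. Cool it to about 50°C and pour promptly, because prolonged heating and remelting both deepen the color. Store the plates inverted and bagged at 2 to 8°C, and keep the powder tightly capped somewhere dry, as it readily takes up moisture.

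It is worth noting both lot numbers, the changeover date and these results in your records, where they can serve as your acceptance check for the new lot. If you have a little of this bottle left when the next arrives, the same side-by-side plating is all you will need.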